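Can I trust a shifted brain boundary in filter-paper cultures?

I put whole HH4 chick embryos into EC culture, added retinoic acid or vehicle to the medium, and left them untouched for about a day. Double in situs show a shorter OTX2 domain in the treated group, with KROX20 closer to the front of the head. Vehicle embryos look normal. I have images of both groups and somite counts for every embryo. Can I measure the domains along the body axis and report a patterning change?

Yes, measure them along the axis and compare the groups as you planned.

Marker position becomes misleading in a related preparation, where the node and streak are cut out of the embryo. That operation splits the neural plate. If the slot stays open and the explant is loosely confined, the halves can collide and protrude backwards into the gap, carrying OTX2 behind KROX20. Such explants need their edges pushed together and a close barrier burned into the surrounding membrane.

Your embryos went into culture whole. Their neural plates are continuous and there is no slot to protrude into, so ordinary EC culture is appropriate.

Mount every embryo the same way and code the images so that you score them blind. Measure OTX2 length and the distance from the anterior tip to the first KROX20 stripe, both directly and relative to head length. Compare embryos with similar somite counts, since a developmental delay also changes these domains. A consistent difference across independent batches supports an effect of retinoic acid on anteroposterior patterning.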